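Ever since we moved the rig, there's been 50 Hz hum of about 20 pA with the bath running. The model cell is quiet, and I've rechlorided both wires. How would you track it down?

The likeliest culprit is the perfusion line acting as an aerial, since the quiet model cell largely clears the amplifier and headstage. With a pipette in the bath, stop the flow and unplug the pump, then disconnect the inflow and suction at the chamber in turn, watching the 50 Hz peak. Stopping the flow alone leaves the saline connected.

If disconnecting a line helps, add a drip chamber to break the inflow column, shorten the tubing and route it away from mains cables. Keep the reservoir and waste bottle inside the cage if possible. If unplugging the pump helps, move it away and ground its case.

Next, suspect the heater or a ground loop. Unplug the heater, lamp, camera and manipulators at the wall one at a time, and lift the temperature probe out. Check that the cage, table and microscope each have one lead to a common ground, as these often come loose in a move, and run the rig from one outlet. Clean and dry under the chamber too, because leaked saline can create a second ground path.

If the hum persists, check continuity from the bath wire to the headstage, since rechloriding won't fix a cracked joint. Finally, move a sheet of grounded foil around the chamber to find where shielding helps, which often reveals a source in the new room.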